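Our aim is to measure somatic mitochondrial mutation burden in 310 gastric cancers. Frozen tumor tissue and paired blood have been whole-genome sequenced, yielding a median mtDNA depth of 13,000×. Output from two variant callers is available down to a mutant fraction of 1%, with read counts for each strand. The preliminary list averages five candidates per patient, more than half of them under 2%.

The primary endpoint will be mutations per tumor above 5% heteroplasmy. Counting the whole list could overstate burden severalfold, because recurrent technical errors at 1–5% can withstand high depth, dual calling, paired normals and strand requirements.

Qualifying variants must be reported by both callers, have at least two reads on each strand, stay below 1% in blood and lie outside positions 513–525 and 3105–3109.

Before interpreting any counts, we will profile these variants by strand and trinucleotide context, treating the control region separately. Candidates at 1–2%, 2–3% and 3–5% will be profiled likewise and inspected for loss of strand asymmetry and gain of transversions, chiefly T>G. Where T>G is elevated, we will approximate the minimum artifact share as (p − r)/(1 − r), with p its proportion in that interval and r its proportion above 5%. This presumes one true spectrum at all levels.

The threshold will move down only through intervals that match the primary set. Evidence for 5% is limited, and this comparison tests it for our workflow. Discordant intervals will be reported as unresolved, without extrapolation or any claim that low-level mutations are rare.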